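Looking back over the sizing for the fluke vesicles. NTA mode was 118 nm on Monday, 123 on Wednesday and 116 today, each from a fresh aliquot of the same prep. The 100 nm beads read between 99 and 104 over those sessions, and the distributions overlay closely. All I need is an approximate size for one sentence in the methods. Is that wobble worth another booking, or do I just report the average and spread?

Just report the average and spread, with no further booking. Your three modes give 119 nm with a standard deviation of about 4 nm, or 3%, which is good repeatability for NTA and similar to the variation in your beads.

You could write: "Vesicles had a modal diameter of 119 ± 4 nm by nanoparticle tracking analysis (mean ± SD of three aliquots of one preparation, measured on separate days)."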